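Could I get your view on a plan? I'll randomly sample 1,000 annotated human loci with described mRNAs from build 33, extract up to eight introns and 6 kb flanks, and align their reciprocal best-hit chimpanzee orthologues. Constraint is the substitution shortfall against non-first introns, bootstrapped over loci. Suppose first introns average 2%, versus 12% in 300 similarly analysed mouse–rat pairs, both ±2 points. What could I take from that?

I start by picturing a new mutation in a first intron. It faces selection only if the gene is still doing something, so pseudogenes in the human sample would let such mutations drift freely and dilute the average. But to turn 12% into 2%, about five sixths of the loci would have to be dead. These have described mRNAs and introns, which excludes most processed pseudogenes, and reciprocal best hits limit confusion with duplicates. Even a generous 10% contamination would only lower 12% to about 11%, so I can dismiss that explanation.

Next I ask whether the differences I count are real substitutions that selection has had time to judge. At about 1% divergence, some are chimpanzee sequencing errors and some are variants still segregating. Yet these too would have to supply most of the differences, while behaving neutrally, to erase the signal. Plausible contributions of very roughly 10–25% would leave 9–11%.

The mutation's chance of arising also depends on its surroundings. First introns often overlap CpG islands, which have more CpGs but less germline methylation, so their mutation rate need not match that of later introns. Those effects partly offset each other, and both lineages have islands. I would confirm the contrast at non-CpG-prone sites, but I would not expect ten points to vanish.

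I would take the result as evidence that average first-intron constraint, relative to later introns, is substantially weaker in hominids. If the errors are standard errors, the gap is about 10 ± 3 points, and the hominid value is indistinguishable from zero while allowing a few percent. This fits mildly harmful mutations drifting to fixation in smaller hominid populations while being removed in rodents. It does not prove that cause, or show that human first introns lack functional elements.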